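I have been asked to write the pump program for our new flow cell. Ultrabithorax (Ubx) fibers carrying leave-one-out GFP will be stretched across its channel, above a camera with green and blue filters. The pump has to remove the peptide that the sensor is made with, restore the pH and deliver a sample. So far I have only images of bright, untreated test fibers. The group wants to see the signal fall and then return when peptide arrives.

An emptied leave-one-out GFP has negative residues around its pocket, despite its small net charge, and Ubx is positive. They apparently stick together on neutralization, shutting out new peptide. Flow will not separate partners held in the same fiber, so a low-salt acid rinse could give me a fine drop in signal and no recovery. Above all, I need 1.0–1.25 M NaCl for both stripping and refolding. I expect 0.5 M to be insufficient and 1.5 M to leave too much glow, perhaps from trapped peptide.

I will request fibers of 10% fusion and 90% plain Ubx to limit fluorescent oligomers, and mount ones 10–20 µm across, since thick ones seem to hold peptide.

All four reservoirs get 50 mM Tris and 50 mM NaH2PO4, and each gets 10 minutes of contact.

1. I strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. I wash at pH 8.75 with 0.3 M NaCl, a deliberate dip in salt.
3. I switch to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear the SDS, though detergents cannot replace salt.
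4. I repeat that wash with 20 mM imidazole.

Then I load 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, and stop the pump overnight at 25°C. A parallel channel gets buffer alone. I will normalize green signal to diameter and blue dityrosine fluorescence, then to untreated fibers.

The recipe has thin support and the mechanism is inferred, so I will try 0.5–1.5 M NaCl in 0.25 M steps and keep the best ratio between channels. Two dark channels call for more salt. Two bright ones call for less salt, thinner fibers or less fusion. I must measure repeat cycles before calling the cell reusable.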